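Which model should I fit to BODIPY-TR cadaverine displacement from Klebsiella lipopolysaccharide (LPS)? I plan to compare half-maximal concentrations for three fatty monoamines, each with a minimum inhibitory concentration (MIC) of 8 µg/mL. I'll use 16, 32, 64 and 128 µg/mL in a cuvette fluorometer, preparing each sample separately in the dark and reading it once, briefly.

Best answer: Most people would ask about photobleaching, but one brief exposure per sample makes that unlikely.

I'd worry that every point uses a lot of a self-associating compound, since crowding can push material into forms that give less response. Overloaded gel films can likewise release less of a poorly soluble drug, probably because it precipitates within them. Your whole series could lie on a downslope, understating binding and making the fitted midpoints meaningless.

On E. coli LPS, monocationic amphiphiles can be well into their response at a quarter of the MIC and decline from about twice it. Mixed micelles with LPS probably quench the probe, so LPS-free controls can look normal.

Check your Klebsiella preparation by titrating one compound from 1 to 32 µg/mL. Unless that suggests otherwise, use 1, 2, 4 and 8 µg/mL. Report declining points but leave them unfitted, and without a true plateau, compare rising responses at matched molarity instead of quoting midpoints.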